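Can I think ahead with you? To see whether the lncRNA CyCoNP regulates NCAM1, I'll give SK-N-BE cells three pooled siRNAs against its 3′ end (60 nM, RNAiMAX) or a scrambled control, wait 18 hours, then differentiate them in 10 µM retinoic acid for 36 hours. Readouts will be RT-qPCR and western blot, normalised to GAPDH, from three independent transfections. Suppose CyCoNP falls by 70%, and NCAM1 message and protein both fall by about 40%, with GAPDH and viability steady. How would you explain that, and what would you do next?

Let's first ask whether siRNA suits this target. The method was built around cytoplasmic mRNAs accessible to Argonaute, and many lncRNAs are nuclear or tightly folded. Here, though, a 70% fall shows that most CyCoNP is reachable, and NCAM1 protein has had time to follow its message.

Could the siRNAs hit NCAM1 independently? Seed matches can repress a message by this much, and a scrambled control doesn't share those seeds. At roughly 20 nM each, pooling reduces that risk without removing it. But we would need an accidental effect on the one gene we chose beforehand, or on its regulators, large enough to explain 40%. That deserves a follow-up, but is less likely than an effect of the intended knockdown. Steady GAPDH and viability also argue against general toxicity.

We should also ask whether the cells simply differentiate less, since NCAM1 accompanies neuronal maturation. That would still be regulation by CyCoNP, but by an indirect route.

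Our best explanation is that CyCoNP supports NCAM1 expression during differentiation. The matching falls in message and protein point to mRNA production or stability, with no need for a separate translational effect. Next we would test the siRNAs individually and rescue with siRNA-resistant CyCoNP, checking other differentiation markers alongside. We would then compare NCAM1 pre-mRNA and mRNA half-life. If stability is what changes, a crosslinked RNA pull-down and a 3′ UTR reporter would test for direct pairing or protection from a microRNA.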